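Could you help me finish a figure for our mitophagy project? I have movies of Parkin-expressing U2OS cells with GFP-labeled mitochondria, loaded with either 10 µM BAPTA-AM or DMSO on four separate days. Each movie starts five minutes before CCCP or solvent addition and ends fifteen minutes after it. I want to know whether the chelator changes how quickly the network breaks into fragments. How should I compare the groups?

A hasty verdict would discard these movies because 10 µM BAPTA-AM can suppress general autophagy. That concern applies when mitochondrial clearance is the endpoint, since stalled degradation then imitates a mitophagy-specific block. Your movies end at fifteen minutes and measure a shape change that does not require autophagic degradation. Keep the dose and analyze them normally, without an LC3 flux titration.

1. Mask the group labels and segment every movie with the same settings.
2. Measure mean mitochondrial branch length per cell in each frame, and divide by that cell's baseline.
3. Record the time to a predefined threshold, such as half the starting length. Keep track of cells that never reach it, and also record final length.
4. Use the movies without CCCP to check for changes caused by illumination or loading.
5. Summarize each group by day and compare the four paired values, giving a confidence interval.

Report the result as the effect of BAPTA-AM on early fragmentation, leaving later clearance as a separate question.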